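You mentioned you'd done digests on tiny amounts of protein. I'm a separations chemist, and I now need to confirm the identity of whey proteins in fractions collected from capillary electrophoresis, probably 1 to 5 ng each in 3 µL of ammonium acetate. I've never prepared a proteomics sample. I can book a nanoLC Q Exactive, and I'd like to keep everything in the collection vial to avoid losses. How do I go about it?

Digest directly in the vial and inject without cleanup. I haven't done bench work myself, but this is an established approach, and 1 to 5 ng is ample for identification.

Collect into low-bind polypropylene vials that fit the autosampler, wear gloves against keratin, and spin down after each addition.

- Add 2 µL of 100 mM ammonium bicarbonate containing 0.05% dodecyl maltoside to limit adsorption. Check that a mock mixture reaches about pH 8.
- Add 1 µL of 30 mM DTT and heat, tightly capped, at 60 °C for 30 minutes. Disulfides make whey proteins resist digestion.
- Cool, add 1 µL of fresh 100 mM iodoacetamide, and leave for 20 minutes in the dark. Quench with another 1 µL of DTT.
- Add 10 ng of sequencing-grade trypsin in 1 µL and incubate for four hours at 37 °C.
- Add 1 µL of 10% formic acid and inject, ideally through a trap column.

Use a 30 minute C18 gradient with data-dependent acquisition. Search the bovine proteome plus contaminants with fixed cysteine carbamidomethylation, requiring two unique peptides at 1% FDR. Don't automatically discard contaminant hits, because those lists include milk proteins.

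Try 2 ng of beta-lactoglobulin and a blank CE fraction first. If coverage is poor, digest overnight in a humid box.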